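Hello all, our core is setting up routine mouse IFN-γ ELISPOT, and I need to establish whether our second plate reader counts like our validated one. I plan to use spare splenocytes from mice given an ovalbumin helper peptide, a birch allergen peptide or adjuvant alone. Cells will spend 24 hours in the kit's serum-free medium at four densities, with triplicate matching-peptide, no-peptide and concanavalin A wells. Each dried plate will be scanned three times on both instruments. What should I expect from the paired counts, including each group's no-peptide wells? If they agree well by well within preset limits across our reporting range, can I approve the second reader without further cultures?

You should see counts rise with cell density until spots begin to merge, probably first in the concanavalin A wells. The two peptides may give quite different responses, depending on mouse strain and adjuvant, while cells from adjuvant-only mice should show little peptide response. No-peptide wells will probably have few spots in all three groups, although recent immunisation or a strong adjuvant can leave cells secreting IFN-γ without restimulation.

An unexpectedly high background would matter if you were measuring antigen specificity. Here, however, both instruments examine the same dried membrane, so whatever the peptide, adjuvant or serum-free medium did to the cells is common to both readings. Paired counts should lie near the line of identity in every group. In nearly empty wells, a difference of two spots can be a large percentage, so agreement there is best expressed in absolute counts. In crowded wells, the readers may diverge as they split touching spots differently, which is something your comparison is designed to detect.

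Weak peptide responses could leave gaps in the range, but four densities with concanavalin A make that unlikely, and your approval already depends on agreement across the reporting range. Mitogen spots can differ in size and intensity from antigen-induced ones, but you have included both kinds of stimulation, along with blanks to challenge debris rejection. Fading between scans should be negligible for a dried colorimetric plate stored normally. Three scans on each instrument will also separate repeatability from systematic bias, and judging individual wells against preset limits avoids mistaking correlation for agreement.

I see little risk that further cultures would reveal a reader difference these plates had missed. If the counts meet your limits across the range, approve the second reader for this assay with the settings you tested.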